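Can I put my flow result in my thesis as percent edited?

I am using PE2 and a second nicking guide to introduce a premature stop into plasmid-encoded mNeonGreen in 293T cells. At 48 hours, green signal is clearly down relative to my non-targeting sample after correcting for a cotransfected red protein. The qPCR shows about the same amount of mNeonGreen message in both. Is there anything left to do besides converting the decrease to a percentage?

Sequence the target for your percentage, and run a nickase-only control to interpret the flow data. For that control, replace PE2 with Cas9 H840A carrying no reverse transcriptase, and keep both your pegRNA and your second guide. Transfect it alongside your two existing conditions, then take DNA and flow samples at 48 hours.

You need it because bringing a nickase to a reporter can cost some protein even when nothing gets written. Message levels can stay the same, so your qPCR cannot rule this out. Neither your non-targeting sample nor your red marker measures the effect, which makes your decrease a likely overestimate.

In the thesis, define percent edited as 100 times the deep-sequencing reads with exactly the designed change, divided by all aligned reads. Give indels their own line.

Using normalized green signals, background is 1 − nickase/non-targeting, and loss associated with editing is roughly 1 − edited/nickase. That second expression has not been validated, so check it against your reads across replicates and trust the reads if they conflict.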